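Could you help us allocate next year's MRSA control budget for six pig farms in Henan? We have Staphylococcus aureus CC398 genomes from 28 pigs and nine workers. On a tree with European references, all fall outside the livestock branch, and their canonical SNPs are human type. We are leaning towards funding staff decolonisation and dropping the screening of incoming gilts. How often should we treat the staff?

First rebuild your tree with Chinese animal genomes, including methicillin-susceptible isolates. Your budget assumes a human reservoir, yet China has an animal-adapted lineage, containing pig MRSA, that gives exactly your results. European references cannot reveal it. If pigs maintain your strain, treated workers are likely to be recolonised.

1. Keep the international references, add regional patient and worker genomes, and mask recombination in the core alignment.
2. Annotate every clade with host, SCCmec, resistance genes, scn, chp and sak.
3. Assign regional livestock ancestry where supported clustering with animals coincides with an incomplete or absent immune evasion cluster. Finding tet(L), especially with erm(B) and aac(6')-aph(2''), adds weight. Lacking tet(M) does not count against it.
4. Assign human association where isolates group with human ones and generally retain immune evasion genes. Leave the remainder unresolved.
5. Then allocate the money. Regional livestock placement favours keeping gilt screening and herd measures, while human placement justifies investigating staff introductions.

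Few Chinese farm CC398 MRSA have been sampled, and ancestry alone does not establish a route. Keep swabbing arriving gilts before you fix any treatment schedule.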